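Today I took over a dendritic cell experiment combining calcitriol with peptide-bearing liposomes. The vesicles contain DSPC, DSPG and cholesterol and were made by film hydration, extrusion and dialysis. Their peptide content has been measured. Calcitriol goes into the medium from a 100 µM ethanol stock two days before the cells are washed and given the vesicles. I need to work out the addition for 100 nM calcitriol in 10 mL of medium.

Seeing DSPC beside calcitriol makes me check where the drug enters. When it is dried into a DSPC and cholesterol film, only about 2% remains after extrusion and dialysis, regardless of charge. In that case I would switch to DOPC, expect roughly 60%, and assay the product.

Here, however, the calcitriol goes straight from ethanol into the medium. It never passes through the extruder or the dialysis step, and the treatment is over before the liposomes arrive. There is no loading loss to correct and no reason on that account to change the lipid.

Ordinary dilution is therefore right. The stock volume equals the target concentration times the culture volume divided by the stock concentration, so 0.1 µM × 10,000 µL / 100 µM gives 10 µL. That leaves 0.1% ethanol in the medium, and I will give the vehicle control the same amount. After the two days, I will wash the cells and add the DSPC vesicles according to their measured peptide content, as planned.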